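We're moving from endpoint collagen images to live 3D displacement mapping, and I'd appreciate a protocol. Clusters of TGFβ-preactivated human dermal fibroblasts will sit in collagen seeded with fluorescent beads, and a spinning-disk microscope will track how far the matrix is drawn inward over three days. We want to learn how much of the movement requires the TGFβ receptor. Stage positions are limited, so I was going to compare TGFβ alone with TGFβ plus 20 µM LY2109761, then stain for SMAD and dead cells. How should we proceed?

Give your first imaging session to choosing the dose by bead displacement. The beads report the same remodeling as your collagen images, and in these clusters 20 µM LY2109761 induces that remodeling through MEK–ERK, even without added TGFβ. At 2 µM it suppresses remodeling. Both doses leave SMAD silent and the cells alive, so your stains would look reassuring while you recorded drug-driven movement as receptor independent.

1. Prepare chambers at about 20, 6.7, 2.2 and 0.74 µM, all to receive TGFβ. If positions are short, split the series across sessions with vehicle controls in each.

2. Add vehicle chambers with and without TGFβ, plus chambers with inhibitor alone. If you can fit only one inhibitor-only condition, make it 20 µM. Bring every chamber to the same DMSO concentration, no higher than 0.2%.

3. Apply the inhibitor, wait 90 minutes, and add TGFβ where required. Take the reference stack then, and use displacement at 72 hours as the main readout, measured at the same distance from each cluster's edge.

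4. Keep the doses separate in the analysis. Inward movement that drops at low concentration and comes back at high concentration shows the rebound. More movement with inhibitor alone than with vehicle alone shows that the drug is stimulating the clusters.

5. If no concentration reduces movement, confirm that SMAD is blocked and try a wider range.

6. Pick a working dose that clearly suppresses movement. Don't compromise on 10 µM, because suppression is lost at about that level and the turning point is not exact.

For the main recordings, use 2 µM with TGFβ alongside the two vehicle conditions. Calculate the fraction suppressed as (T − I)/(T − V), where T is displacement with TGFβ and vehicle, I is displacement with TGFβ and inhibitor, and V is displacement with vehicle alone.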